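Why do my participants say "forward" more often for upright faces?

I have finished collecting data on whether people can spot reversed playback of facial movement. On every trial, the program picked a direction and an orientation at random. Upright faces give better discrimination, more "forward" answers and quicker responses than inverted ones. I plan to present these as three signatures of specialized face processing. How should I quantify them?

That write-up would credit face processing with two effects your trial sequence may have produced. When orientation changes unpredictably, "looks upright" can slip into "looks forward", and readjusting can delay inverted responses most.

For each participant and orientation, calculate d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2. Here z is the inverse normal CDF, H is the "forward" rate for forward clips, and F is that rate for reversed clips. Negative c means a lean toward "forward". Test each criterion against zero to see which orientation carries the bias.

Report the d′ advantage, which should hold under either arrangement. State that the criterion and log reaction-time differences may reflect response association and switching costs.

Before claiming more, run a control with one orientation per block, counterbalanced block order, and equally frequent directions shuffled inside blocks. Ideally, randomize new participants to mixed or blocked sessions of equal length and test the design-by-orientation interaction. That test matters because support for this account is still indirect. If the two differences shrink with blocking, the sequence contributed to them.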